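On fast, roughly 6-second cone-beam CT of a small lung-phantom target with large, exhale-weighted motion, the contourable envelope can collapse abruptly to little more than the target itself. Anyone expecting to lose only a faint inhale tail can miss about two-thirds of the internal target volume (ITV) shown on a 4DCT maximum intensity projection (MIP).

The collapse comes from combining a fast acquisition with large motion that spends little time at one end of its path. Briefly occupied positions probably appear in too few projections to reconstruct clearly. The abruptness, however, may come from contouring, with a gradually fading tail dropping below the threshold all at once.

For large motion, use a scan of about 60 seconds. It takes ten times as long but closely recovers the MIP volume for regular motion up to 20 mm amplitude, measured from center. A workable contouring recipe is a −600 HU threshold, followed by manual editing at level −375 HU and width 625 HU. Register on the phantom body to compare with the MIP.

The collapse is known for a solid 2 cm sphere with regular cos⁶ motion, imaged with HyperSight on Ethos. It sets in between 10 and 15 mm amplitude, and can appear by 10 mm with metal artifact reduction. Switching reconstruction algorithms does not prevent it, and it occurs with breathing periods of 4–8 seconds. At 15 mm, sinusoidal and hysteresis motion avoid collapse, although their envelopes are still undersized and distorted.

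Target size and contouring method might well shift the transition, so do not assume that 10 mm is safe for smaller or fainter targets, or for patients. On any scanner, a scan lasting about one breath can under-represent briefly occupied positions. By default, check against 4DCT or a slow scan before defining a free-breathing ITV, and never shrink an ITV on the fast scan alone. The slow scan costs about a minute and some imaging dose.

To find your limit, take three fast scans and one slow scan of a phantom with your smallest target and largest exhale-weighted motion. Contour blind at your usual and a lower threshold, and compare with the known path. If only the lower threshold recovers it, revise and validate your contouring. If only the slow scan does, retest at smaller amplitudes.

The fast scan is right for stationary targets, and for imaging and treatment in the same reproducible breath-hold. For a target and setup like this, it also matches the MIP volume with regular, straight-line motion up to 10 mm and periods of 4–6 seconds, provided you avoid metal artifact reduction above 5 mm. If motion is larger, irregular or unknown, take the slow scan and keep the ITV defined on 4DCT.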